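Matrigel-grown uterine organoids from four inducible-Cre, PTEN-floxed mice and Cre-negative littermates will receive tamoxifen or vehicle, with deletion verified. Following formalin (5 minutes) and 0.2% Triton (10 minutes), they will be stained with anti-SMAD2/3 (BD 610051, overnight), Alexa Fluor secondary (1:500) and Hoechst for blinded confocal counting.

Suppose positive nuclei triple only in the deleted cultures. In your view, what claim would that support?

Let's ask what else could triple the count. Tamoxifen acts on uterine estrogen receptors, but our treated Cre-negative cultures stay at baseline, so the drug alone doesn't explain it.

Could the antibody be labelling something else? Ordinary background from Matrigel or the secondary should appear in every group. To mislead us, a cross-reacting target would have to be nuclear and rise sharply only after deletion, which is unlikely with an established SMAD2/3 monoclonal. We should glance at the vial, though, because I associate that catalogue number with paxillin, and it may simply be miscopied.

Then we consider what the stain measures. An antibody against total SMAD2/3 tells us where the proteins are, without separating the two or reporting phosphorylation or transcription.

So, with the vial being anti-SMAD2/3 as described, we can claim that inducing PTEN deletion increases nuclear SMAD2/3 localization in these uterine organoids, roughly tripling the fraction of positive nuclei. Whether that depends on TGF-β receptors or PI3K/AKT, or changes target gene expression, would take further experiments.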